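Does a protein domain activate a gene just because the signal stops when it leaves? In a rodent malaria parasite, domains are carried to a reporter gene by the DNA-binding protein TetR. Releasing the fusion turns the reporter down, but TetR alone can also drive it. Removing cargo and carrier together cannot reveal which was responsible.

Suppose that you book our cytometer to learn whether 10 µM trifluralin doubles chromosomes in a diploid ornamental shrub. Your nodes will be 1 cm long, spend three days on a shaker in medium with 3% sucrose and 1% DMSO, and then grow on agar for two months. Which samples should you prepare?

Trifluralin is your cargo, and the shaken DMSO bath is its carrier. If you bring only treated shoots and a parent leaf, anything the bath does will be assigned to the drug, and an ineffective dose may seem to work.

A shaken bath with a different solvent can yield tetraploids and mixoploids without any drug, even from axillary buds, and yours might too. This is known from just one species, and stress is only a possible explanation, so measure it for each genotype. Prepare concurrent drug-free nodes with identical DMSO, shaking and subculturing. We suggest about 60 surviving explants per group, since finding no polyploids in 60 limits the background to roughly 5%. Record deaths, and bring us one shoot from every survivor, controls included. Credit a low yield to trifluralin only if it exceeds the control's by Fisher's exact test.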